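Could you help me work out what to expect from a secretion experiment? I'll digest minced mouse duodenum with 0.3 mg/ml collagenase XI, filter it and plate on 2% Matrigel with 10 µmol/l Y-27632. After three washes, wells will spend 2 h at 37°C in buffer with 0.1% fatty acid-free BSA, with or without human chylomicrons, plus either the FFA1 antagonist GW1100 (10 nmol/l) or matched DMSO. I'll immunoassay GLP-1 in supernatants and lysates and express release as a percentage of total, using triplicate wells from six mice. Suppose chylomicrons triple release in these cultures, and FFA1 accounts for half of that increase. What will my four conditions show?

If we set basal release to 1, chylomicrons give 3, and removing FFA1's half of the increase would bring that down to 2. That prediction depends on GW1100 actually blocking the receptor in your wells.

The concentration is the difficulty. GW1100 inhibits FFA1 responses with a half-maximal concentration of roughly 1 µmol/l, and it is normally used at about 1 to 10 µmol/l. Your 10 nmol/l is around a hundredfold below that midpoint, so a rough estimate is only 1% inhibition. The compound is also lipophilic, so BSA and the chylomicrons themselves will take up some of it and lower the free concentration further. Even if it were ten times more potent in your cultures than I have assumed, the response would only fall from 3 to about 2.9, which you would be unlikely to resolve.

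I also considered whether collagenase digestion or Y-27632 might leave the cells unresponsive. Your premise of a tripled response with an FFA1 component in these same cultures already rules that out as an explanation, and all four conditions share the preparation.

You should therefore expect about 1 for DMSO alone, 1 for GW1100 alone, 3 for chylomicrons with DMSO and 3 for chylomicrons with GW1100. If basal release were 4% of total, for example, you would see roughly 4%, 4%, 12% and 12%. This would look like FFA1 independence even though the receptor supplies half the increase. Check whether the intended concentration was 10 µmol/l, and use about that with matched DMSO. Include an FFA1 agonist with and without the antagonist to confirm blockade, ideally also in the presence of chylomicrons. With effective blockade, the pattern should approach 1, 1, 3 and 2.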